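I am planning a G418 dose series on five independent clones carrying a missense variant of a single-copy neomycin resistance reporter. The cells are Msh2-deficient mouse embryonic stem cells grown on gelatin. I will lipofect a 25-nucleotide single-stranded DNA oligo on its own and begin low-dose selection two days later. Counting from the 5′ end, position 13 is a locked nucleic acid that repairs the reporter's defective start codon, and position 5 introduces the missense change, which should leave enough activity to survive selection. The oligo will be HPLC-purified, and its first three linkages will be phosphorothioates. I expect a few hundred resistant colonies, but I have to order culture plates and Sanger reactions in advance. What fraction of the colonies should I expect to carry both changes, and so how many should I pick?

It is tempting to expect nearly every colony to carry both changes, since they lie only eight nucleotides apart. Selection, however, demands only position 13, so the question is whether position 5 stays attached to it.

Synthesis failures should be a minor source of loss after HPLC purification. Mismatch repair would ordinarily attack the unprotected mismatch, but Msh2 deficiency removes that route. Low-dose selection should spare the variant if its activity is as predicted.

Nucleases remain. The phosphorothioates slow exonucleolytic attack from the 5′ end, but they link only nucleotides 1 to 4 and do not prevent cutting farther in. Once annealed at a replication fork, the oligo resembles the start of an Okazaki fragment. An approaching polymerase can displace its 5′ end into a flap, which can be cut beyond the protected linkages. A mismatch at position 5, with just four paired bases outside it, could encourage that fraying.

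The polymerase would then restore the original base from the template, while the central locked nucleotide could survive and confer resistance. Many colonies may therefore carry only the repaired start codon. This is an inference from mechanism, and the frequency cannot be calculated from the design.

A sensible planning figure is about 10% carrying both changes, with low confidence in the exact value; anything from a few percent to a third is plausible. At 10%, 96 colonies would give 96 × 0.10 = 9.6 double edits, but at 5% they would give only 96 × 0.05 = 4.8. Doubling the number gives 192 × 0.05 = 9.6 even at that lower rate.

Pick 192 colonies into two 96-well plates, order replica plates and 192 Sanger reactions covering both positions, and sequence the second plate only if needed. Split the cells into separate dishes immediately after lipofection and take the five final clones from different dishes, so that they cannot be siblings.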